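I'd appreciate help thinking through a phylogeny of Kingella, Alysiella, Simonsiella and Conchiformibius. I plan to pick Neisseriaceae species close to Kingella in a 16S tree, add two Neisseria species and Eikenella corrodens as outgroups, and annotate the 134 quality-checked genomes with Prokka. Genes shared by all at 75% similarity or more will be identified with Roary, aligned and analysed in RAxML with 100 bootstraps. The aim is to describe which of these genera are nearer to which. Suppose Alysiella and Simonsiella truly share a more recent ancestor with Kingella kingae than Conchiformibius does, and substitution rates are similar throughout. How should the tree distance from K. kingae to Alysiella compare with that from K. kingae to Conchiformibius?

The tree distance between two tips is the sum of the branch lengths connecting them through their most recent common ancestor. With similar substitution rates, this is approximately twice the rate multiplied by the time since divergence, so a more recent ancestor means a shorter path.

Preselecting species from a 16S tree could omit lineages that fall among these genera, making the four look like an exclusive group when they are not. That would matter for a claim of monophyly across the family, but the aim here is relative closeness. Adding omitted species would insert branches along the existing paths without changing when the sampled lineages diverged. Estimated lengths might shift slightly, but reversing their order would require the two divergences to be nearly simultaneous.

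The 75% threshold also favours conserved genes, which shortens distances relative to a genome-wide average. Because the same genes are used for every genome and rates are similar among lineages, this should compress both distances while preserving their order.

The distance from K. kingae to Alysiella should therefore be shorter than that from K. kingae to Conchiformibius, and the same should hold for Simonsiella. The difference should be roughly twice the length of the internal path separating the two common ancestors. The planned analysis is suitable for describing that relationship among the sampled genera.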